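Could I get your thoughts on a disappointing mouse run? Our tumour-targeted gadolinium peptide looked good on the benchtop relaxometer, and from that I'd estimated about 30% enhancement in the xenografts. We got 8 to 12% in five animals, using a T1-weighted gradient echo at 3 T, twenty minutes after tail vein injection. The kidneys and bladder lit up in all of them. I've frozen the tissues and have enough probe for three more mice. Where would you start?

I'd start with ICP-MS on the frozen tumours, plus muscle, kidney and any blood, before using more mice. My bet is that too little Gd was in the tumour, as bright kidneys and bladder fit the usual rapid clearance of a peptide. Meanwhile, measure r1 in plasma at 3 T and 37 °C, at a tissue-like 20 to 50 µM Gd with replicate blanks, and redo the prediction with your actual TR, flip angle and tumour T1.

- If tumour Gd is low, suspect clearance, proteolysis or too little target. Stain a reserved piece for the target and check serum stability by LC-MS. As a rough guide, 30% enhancement needs tens of micromolar Gd, more than most receptors can hold. If tissue was collected well after imaging, allow for washout.
- If Gd is adequate but r1 is lower, the benchtop estimate was optimistic. Relaxivity gained from slow tumbling largely fades by 3 T. Some Gd peptides also self-associate, so a slope from concentrated samples can overstate the dilute r1. To check, calculate the benchtop r1 separately at each concentration from about 0.02 to 2 mM and see whether it falls on dilution.
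- If both look fine, suspect weak T1 weighting or necrotic tissue diluting your region of interest. Try a spoiled sequence with TR around 20 ms and a 25 to 30° flip angle, and analyse the rim separately.

Then scan one mouse continuously from before injection to 45 minutes, with T1 maps before and after, since twenty minutes may have missed the peak. Save the other two for the best timing, one with excess unlabelled peptide as a first look at specificity. If uptake stays low, I'd move to more Gd per peptide or longer circulation.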